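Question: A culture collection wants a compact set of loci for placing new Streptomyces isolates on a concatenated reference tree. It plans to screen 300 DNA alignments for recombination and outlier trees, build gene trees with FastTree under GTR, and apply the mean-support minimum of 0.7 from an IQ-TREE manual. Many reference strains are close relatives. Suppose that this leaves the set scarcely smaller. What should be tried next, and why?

Model answer: The selection standard and the measurements come from different methods. In that arrangement, a high pass rate is ambiguous, because either the candidates are good or the substitute method marks more leniently than the one for which the standard was set.

Here there is a known leniency. For closely related bacteria, FastTree's SH-like values average far more than IQ-TREE's SH-aLRT values on the same scale. FastTree's fixed model probably fits worse and exaggerates support, although the cause is not established. The curators could wrongly decide that nearly all their loci are informative, and abandon the search for a compact set. Searching tree space more thoroughly would not remove the difference.

The likely fault is that an IQ-TREE cutoff has almost no filtering power on FastTree scores. They should first rescore a sample with `iqtree2 -s ALIGNMENT -m MFP -fast -alrt 1000 -T 1`, taking the mean of all internal supports, including zeros, and dividing by 100. If the program is responsible, far fewer loci should reach 0.7, perhaps half. They should then score the whole set that way. Alternatively, they could use about 50 loci scored by both programs to choose a higher FastTree cutoff, checking this unproven calibration on other loci. If the programs rank the loci very differently, they should stay with IQ-TREE.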